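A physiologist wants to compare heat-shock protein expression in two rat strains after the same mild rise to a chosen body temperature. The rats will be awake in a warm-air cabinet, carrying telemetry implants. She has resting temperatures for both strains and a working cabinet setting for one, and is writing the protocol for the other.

At equilibrium, heat production M minus evaporative loss E equals conductance C times the body–air difference. Therefore:

Air temperature = target body temperature − (M − E)/C.

All three quantities can vary with strain, so a shared setting need not give equal body temperatures. Resting readings conceal this because animals regulate their temperature. Mouse strains can need settings about 5 °C apart; the difference in rats must be measured.

Because the terms also change with heating, do not extrapolate. Start several degrees below the working setting, adding 0.5–1 °C only after each plateau below target, within veterinary stopping limits.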